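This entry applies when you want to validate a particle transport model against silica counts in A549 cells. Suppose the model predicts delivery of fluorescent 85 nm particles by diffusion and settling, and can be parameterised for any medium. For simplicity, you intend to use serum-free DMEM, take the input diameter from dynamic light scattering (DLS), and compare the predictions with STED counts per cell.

1. **Run both experiment and model for DMEM with 10% fetal bovine serum.** Without serum, silica forms micrometre-sized clumps on these cells despite good DLS results. They saturate the detector and resist segmentation, so a counting failure could be mistaken for a model failure. Adsorbed proteins probably account for the discrete spots obtained in serum.

2. **Start with a fresh dispersion at about 50 µg/mL for 5 hours.** This is serviceable, if open to improvement. High doses clump even in serum.

3. **Inspect cells exposed with and without serum at identical low-power confocal settings.** DLS cannot show what lands on cells. If clumps remain in serum, see whether less silica helps. Recheck each new time point, particle, cell line or microscope.

4. **Record objects per cell, with the medium.** A spot can contain several particles, and agreement in serum does not validate serum-free predictions.

Once the spots are discrete and unsaturated, collect STED counts and test the serum version of the model against them.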